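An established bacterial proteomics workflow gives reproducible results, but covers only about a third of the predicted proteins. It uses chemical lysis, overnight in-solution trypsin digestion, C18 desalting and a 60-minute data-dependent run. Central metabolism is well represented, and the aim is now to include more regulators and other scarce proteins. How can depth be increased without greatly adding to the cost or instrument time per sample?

The best first step is to switch to data-independent acquisition (DIA) on the same 60-minute gradient. Data-dependent runs favour abundant peptides, whereas DIA samples weak ones consistently, usually giving more proteins and fewer gaps. On an Orbitrap, start with 400 to 1,000 m/z and windows of 12 to 20 m/z, adjusted to give at least six points per peak. Search with a predicted library in DIA-NN or use FragPipe.

Next, check extraction, since chemical lysis that suits one species can give poor coverage in another, even with complete killing and a normal protein yield. Compare the present lysis with 4% SDS, heat and bead beating, followed by SP3 cleanup and digestion. Judge by peptide identifications at equal loads, with matching between runs off. This costs little and helps most if the organism is a tough Gram-positive such as Staphylococcus aureus, or if membrane proteins, including sensor kinases, are underrepresented. Shear the DNA before clarifying so that bound regulators are not lost with it.

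If the instrument is poorly suited to DIA, separate one pooled digest into eight high-pH reversed-phase fractions and use these as a library for matching between runs. That adds instrument time only once. For a shortlist of regulators, targeted PRM is the more sensitive option.

Test each change in triplicate on one culture, and count the regulators quantified with a CV below 20%. Not every gene is expressed in a given condition, so 50 to 65% coverage is a good result on a modern instrument.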